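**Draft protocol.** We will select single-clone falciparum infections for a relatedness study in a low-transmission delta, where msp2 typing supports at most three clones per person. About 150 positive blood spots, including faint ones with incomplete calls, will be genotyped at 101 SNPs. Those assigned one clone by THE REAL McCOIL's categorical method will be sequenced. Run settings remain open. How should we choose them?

**Comments.** Selection rests on a fitted number whose permitted range you must supply. Where observations are sparse, a fit may stray into any spare range, perhaps because it converges badly or misjudges other unknowns.

Here that range is set by maxCOI, and an inflated clone count would discard a sample you wanted.

A generous cap isn't harmless. In simulated low transmission, it can give very high estimates to entirely homozygous single-clone samples, particularly those rich in missing or minor-allele calls. Add these steps:

1. Set maxCOI to 3, following the msp2 evidence, and keep the starting value, M0, within it.
2. Tabulate each sample's missing, heterozygous and homozygous minor-allele fractions.
3. Repeat with other caps and starts, comparing the single-clone lists.
4. Treat jumps in homozygous samples as artifacts, rather than grounds for exclusion.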